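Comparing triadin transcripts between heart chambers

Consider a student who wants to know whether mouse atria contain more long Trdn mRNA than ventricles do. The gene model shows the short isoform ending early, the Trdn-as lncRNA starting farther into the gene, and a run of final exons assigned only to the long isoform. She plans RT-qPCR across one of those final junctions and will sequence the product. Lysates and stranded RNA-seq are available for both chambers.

The gene model omits a transcript. In normal mouse heart, a sense RNA begins beside the Trdn-as promoter and splices onto those final exons. It has no open reading frame, and the exons yield reads even when long triadin protein is undetectable. Her product would have the correct sequence whichever RNA supplied it. She should expect an overestimate of unknown size, although some signal may be full-length mRNA.

She should first mark the promoter with open chromatin, H3K4me3 and H3K27ac tracks and inspect each chamber's sense reads. The extra first exon is recognizable because splices leave it for later exons while none arrive from earlier ones. A western blot then shows which proteins each chamber makes.

The first assay to try places one primer in a host exon before the promoter and the other after it, in an exon absent from short triadin. This excludes the internal RNA on paper, but must be tested on a sample with long protein against one with the internal RNA and no long protein. She should compare chambers only once it distinguishes those controls.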